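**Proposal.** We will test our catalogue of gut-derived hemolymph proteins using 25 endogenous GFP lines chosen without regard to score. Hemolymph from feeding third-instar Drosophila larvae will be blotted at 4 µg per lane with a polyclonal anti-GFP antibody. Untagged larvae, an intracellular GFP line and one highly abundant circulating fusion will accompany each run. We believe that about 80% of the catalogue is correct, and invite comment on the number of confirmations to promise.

**Review.** Cross-reacting bands from the polyclonal are the obvious objection, but the untagged larvae will expose those.

I am more concerned that the milestone treats being correct and being confirmed as the same event. Any verification step with blind spots returns fewer confirmations than there are true entries, and a control chosen for its strength reveals nothing about the shortfall.

Your estimate implies twenty real circulating proteins among the 25. The little evidence we have suggests that this western can leave half or more undetected. Probably some fusions are poorly secreted, some are separated from their GFP, and some are lost in background. You might well obtain eight to ten confirmations, and readers would take an 80% accurate catalogue to be at best 40% accurate.

I would promise a comparison in place of a count. Budget for a reference panel of independently established hemolymph proteins, five at minimum and ideally eight or more. Their tags should resemble the candidates', as should their range of abundance, size and processing, since uniformly abundant references would probably flatter the assay. Treat both groups identically, and commit now to counting references that give no band.

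Report panel sensitivity with its 95% Wilson interval. Four of eight, for example, would mean 50%, with limits near 22% and 78%. Describe undetected candidates as inconclusive even when gut transcription is high. Then state your expectation as 25 times the measured sensitivity for a perfect catalogue, and twenty times it for one as good as you believe.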